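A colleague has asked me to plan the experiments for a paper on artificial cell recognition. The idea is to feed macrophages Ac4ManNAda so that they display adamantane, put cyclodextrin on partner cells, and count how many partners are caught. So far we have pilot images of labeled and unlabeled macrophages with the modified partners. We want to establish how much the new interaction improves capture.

The pilot changes two things together, since the label both supplies a binding site and can activate the cell. In RAW 264.7 macrophages, I should expect 400 µM for 48 hours to raise CD11b and take CD86 and F-actin to about the levels produced by lipopolysaccharide (LPS), with no cyclodextrin present. Such cells may catch more of any partner.

First, I will choose the exposure by following labeling and growth together, as labeling may need two days. Slower proliferation can cut the MTT signal by about a third, so I will repeat it with equal cell numbers and use a death stain before inferring toxicity.

Second comes the essential test of the reagent's parts, all without cyclodextrin. I need vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (each up to 800 µM), and ManNAc at five times the labeling dose because it enters cells poorly. Dose-matched Ac4ManNAc controls for acetylation, and 24 hours of 100 ng/mL LPS provides a benchmark. I will divide each marker's fluorescence by its vehicle value. Even a partial response to the free tags, with none to the control sugars, implicates adamantane.

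Third, I will characterize the state before calling it M1, using CD80, CD86, CD206, CD11b, phalloidin flow cytometry and glucose uptake after short and long exposures. I expect a negative Griess assay despite activation. Washing will not reset the cells, since some changes last at least two days.

Fourth, I will split one labeled batch among unmodified partners, cyclodextrin partners and amantadine-preblocked cyclodextrin partners. Cyclodextrin minus unmodified capture is the recognition estimate our paper needs. Blocking should remove much of it, though reversible binding may leave some.

Finally, I will estimate activation as labeled minus unlabeled capture of unmodified partners, and see whether amantadine pretreatment increases capture with dose.

These expectations rest on one cell line, with acetylation and endotoxin effects not excluded, so I will also test our stocks for endotoxin.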